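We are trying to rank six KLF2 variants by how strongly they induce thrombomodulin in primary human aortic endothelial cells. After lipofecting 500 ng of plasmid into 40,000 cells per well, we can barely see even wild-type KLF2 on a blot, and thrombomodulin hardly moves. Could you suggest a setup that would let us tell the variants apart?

Your ranking needs better expression first, and more plasmid is unlikely to deliver it reliably because DNA sensing probably suppresses the transgene. Drop to 100 ng per well (2.5 µg per million cells). Add MRT67307, a TBK1/IKKε inhibitor, to 5 µM as you transfect in full growth medium. When you remove complexes after 4 hours, supply it again, or you lose the benefit. Withdraw it at 24 hours and measure at 48, treating every construct and empty vector alike. The roughly four- to fivefold gain is thinly documented, so confirm it against inhibitor-free wells.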